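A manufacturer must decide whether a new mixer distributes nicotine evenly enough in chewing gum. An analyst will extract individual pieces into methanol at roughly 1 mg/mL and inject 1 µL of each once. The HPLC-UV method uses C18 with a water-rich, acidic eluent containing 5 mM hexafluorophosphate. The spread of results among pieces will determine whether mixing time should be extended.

1. What is the usual way to read the spread, and why does it fail here?

It is normally attributed to the gum, since so small an injection is presumed harmless. However, this methanolic injection at 5 mM salt gives distorted nicotine peaks that change even between runs from one vial. Any resulting integration scatter would be blamed on the mixer.

2. What should the analyst change?

Any one of three measures works: using 20 mM hexafluorophosphate, dissolving samples and standards in mobile phase, or injecting 0.5 µL. The last halves the amount on the column but needs no new solutions, so it is convenient here.

3. When can the mixer be judged?

The analyst should first overlay repeat 0.5 µL injections of the strongest methanolic standard, then the same load in mobile phase, inspecting shapes and areas. Once both sets are well shaped and repeatable, she should run all pieces and standards at 0.5 µL and base the mixing decision on that spread.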